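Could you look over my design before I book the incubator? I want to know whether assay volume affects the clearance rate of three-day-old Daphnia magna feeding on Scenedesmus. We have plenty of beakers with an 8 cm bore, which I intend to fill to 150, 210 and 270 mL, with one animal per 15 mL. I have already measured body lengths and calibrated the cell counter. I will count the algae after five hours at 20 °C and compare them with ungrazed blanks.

Change the glassware first. Your fills give depth-to-diameter ratios of about 0.37, 0.52 and 0.67. As that ratio rises, Daphnia swim more slowly and clear less, so a shape effect would look like a volume effect. Blanks will miss it because it arises in the grazers.

1. Fix the ratio r and choose each internal diameter from D = (4V/(πr))^(1/3), in millilitres and centimetres. At r = 0.4, your volumes need diameters of 7.8, 8.7 and 9.5 cm.
2. If space permits, add a series at r = 0.8, with diameters of 6.2, 6.9 and 7.5 cm. Proportional scaling has not been tested directly and still alters absolute depth, so this is a useful check.
3. Allow six grazed vessels and six blanks per geometry, with equal animal size, stocking density, starting food and intermittent mixing.
4. Confirm that oxygen and blank counts agree across geometries.
5. Compute clearance as V × ln(Cc/Cg)/(Nt), using final blank and grazed densities, N animals and t hours. Then test volume, ratio and their interaction.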